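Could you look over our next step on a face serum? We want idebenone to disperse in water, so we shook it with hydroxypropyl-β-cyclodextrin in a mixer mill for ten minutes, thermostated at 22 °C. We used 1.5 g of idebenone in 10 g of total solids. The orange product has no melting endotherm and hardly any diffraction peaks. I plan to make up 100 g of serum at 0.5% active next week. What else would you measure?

I would first measure how much idebenone is left. It melts in the low fifties Celsius, and your thermostat cannot suppress momentary hot spots between the balls. Your traces could look equally convincing with much of the active gone. For scale, lipoic acid can fall to about three fifths of its starting amount, though the evidence is too slim to predict idebenone's behavior.

1. Run HPLC on extracts of three separate scoops, with a hand-mixed blend to verify extraction. Color is no guide, as breakdown products may be orange too.
2. Work out grams of intact idebenone per gram of product. Allowing for water uptake, you should get 0.15.
3. If you do, your serum takes 3.33 g. For a small deficit, use 0.5 g divided by the value you found.
4. If you are far short, prolong the extraction and test washes of the milling parts for stuck material.
5. If the loss holds up, make spray-dried and freeze-dried versions and keep whichever retains more. Topping up would put extra carrier and possibly unidentified degradants on people's skin.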